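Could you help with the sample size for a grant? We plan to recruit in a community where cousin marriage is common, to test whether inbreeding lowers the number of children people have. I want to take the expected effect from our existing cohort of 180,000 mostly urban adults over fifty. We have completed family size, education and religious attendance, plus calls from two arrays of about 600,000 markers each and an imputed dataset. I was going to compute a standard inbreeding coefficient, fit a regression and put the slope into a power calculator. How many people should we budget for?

Your budget depends heavily on which coefficient supplies that slope. Choose F_ROH, the proportion of the genome lying in homozygous runs above 1.5 Mb.

Such stretches are inherited twice from one ancestor, along with the rare recessive alleles that seem to drive inbreeding depression. A standard coefficient such as F_UNI mixes this signal with accidental homozygosity at common markers, leaving about var(F_ROH)/var(F_UNI) of the slope. A largely outbred cohort is the worst case, however big it is. Because recruitment scales with the inverse square of the effect, a halved slope would have you request four times the people you need.

1. Set the imputed data aside, as these settings are validated for array calls. Process the autosomes separately for each array and ancestry.
2. Exclude markers under 5% minor allele frequency, and markers or participants missing over 3% of calls. Skip linkage disequilibrium pruning.
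3. Find the runs in PLINK: `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
4. Compute F_ROH as summed kilobases divided by 3,000,000.
5. Model family size on F_ROH, age, sex and ten or more principal components, then pool the slopes by inverse variance.
6. Verify the choice, because not every lab finds F_ROH better. Get F_UNI from `--ibc`, see whether the slope ratio matches the variance ratio, and enter both in one regression. If F_UNI takes the effect, common variants may matter and you should reconsider.
7. Inspect F_ROH bins for linearity, since you are extrapolating upwards. Try adding religious attendance and education, although education may itself be affected. An effect found only in runs over 5 Mb may signal social confounding.
8. For 80% power at two-sided 5% significance, use N ≈ [2.8 × residual SD/(slope × SD(F_ROH))]², taking both SDs from the community you will recruit.

Repeat the last step across the slope's confidence interval, and leave a margin, since confounding may modestly inflate the effect.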